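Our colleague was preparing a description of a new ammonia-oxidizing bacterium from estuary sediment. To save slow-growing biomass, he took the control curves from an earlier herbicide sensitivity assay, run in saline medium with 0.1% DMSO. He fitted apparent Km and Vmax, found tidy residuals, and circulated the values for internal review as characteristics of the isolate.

Review: Please remeasure without solvent and label these values DMSO-specific. That concentration can shrink both constants by about a tenth to a third without disturbing growth or fit quality. Nitrosospira multiformis appears more vulnerable than Nitrosomonas europaea, but the evidence is mixed and your isolate needs its own check.

Divide roughly four independent washed cultures between plain and DMSO-containing medium, and run parallel curves to saturation. Calculate paired ratios separately for Km and Vmax. The herbicide controls can represent uninhibited cells only if both 95% intervals stay inside a preset tolerance.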